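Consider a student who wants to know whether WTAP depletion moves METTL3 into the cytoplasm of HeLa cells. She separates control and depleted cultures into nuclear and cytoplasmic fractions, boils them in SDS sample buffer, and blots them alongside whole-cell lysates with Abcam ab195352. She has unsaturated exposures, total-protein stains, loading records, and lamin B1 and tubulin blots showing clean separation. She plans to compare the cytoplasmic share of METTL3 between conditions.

A comparison between compartments requires an antibody that recognizes the protein in both. With ab195352, that requirement fails in immunofluorescence, where it stains nuclear METTL3 but largely misses the cytoplasmic pool despite passing knockdown validation. Imaging therefore calls for Proteintech 15073-1-AP. This student, however, is measuring denatured protein on a membrane, where ab195352 detects both pools. Her antibody is suitable, and she should proceed as planned.

First, subtract the local background from each METTL3 band. Divide the remaining intensity by the proportion of that fraction loaded on the gel, since equal protein masses from the two compartments rarely represent equal numbers of cells. Calling the adjusted nuclear and cytoplasmic values N and C, calculate:

Cytoplasmic share = C / (N + C).

Compare this share between control and depleted cultures across independent experiments. Report N and C as well, and use the whole-cell lanes, normalized to total protein, to assess overall abundance. A cytoplasmic gain with nuclear loss and a steady total can be read as redistribution.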